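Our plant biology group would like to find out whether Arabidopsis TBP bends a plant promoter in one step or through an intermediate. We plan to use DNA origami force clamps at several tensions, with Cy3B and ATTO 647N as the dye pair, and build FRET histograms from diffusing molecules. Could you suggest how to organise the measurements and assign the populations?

Start by measuring your labelled promoter as a free duplex, with and without the plant TBP. With human TBP on the adenovirus major late and U6 promoters, labelled with ATTO 532 and ATTO 647N, diffusing clamps show extra density at E = 0.4–0.5 that duplexes with protein lack. It resembles an intermediate, and protein-free origami gives no sign of it. Its cause is unsettled, as is whether it extends to your system, so this comparison is the place to begin.

If the duplex with TBP shows a matching middle population, keep it as a candidate state. If only the clamps show it, it depends on the construct.

In that case, choose well-resolved histograms spanning little to extensive bending, and fit them with no middle Gaussian, a fixed one and an adjustable one. Should the adjustable area vary beyond replicate error, leave it free and report the variation. If it stays steady and the fits support the same conclusions, fix it, describe it as a nuisance component, and base your bending claims on the outer peaks.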